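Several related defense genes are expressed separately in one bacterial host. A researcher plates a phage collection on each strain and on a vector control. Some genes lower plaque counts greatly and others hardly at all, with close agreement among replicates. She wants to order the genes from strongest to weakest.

**Do the consistent counts justify a ranking?**
No. Plaques can form despite reduced progeny yields, so every replicate may understate protection.

**What should she measure first?**
She should measure multiplication in liquid for every pair, infecting matched cultures at 0.001 to 0.01 phage per cell. Once controls amplify a hundredfold, and before they plateau, she titers supernatants on defense-free cells.

**How does she compare genes?**
With R = final/input titer, she compares log10(control R / defended R) within each phage. Evidence favoring liquid is narrow, so she examines both assays together.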